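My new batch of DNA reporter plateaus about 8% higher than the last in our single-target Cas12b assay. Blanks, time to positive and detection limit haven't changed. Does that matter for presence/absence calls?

No, an 8% higher plateau doesn't matter for presence/absence calls when blanks, time to positive and detection limit are unchanged. The plateau mostly reflects how much reporter is available to cut, so small differences in stock concentration, labelling or purity easily explain it.

Keep your current threshold and use the new batch, noting the lot change in your records. The only thing to adjust would be a threshold defined as a percentage of the plateau, which should use a positive control from the same run.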